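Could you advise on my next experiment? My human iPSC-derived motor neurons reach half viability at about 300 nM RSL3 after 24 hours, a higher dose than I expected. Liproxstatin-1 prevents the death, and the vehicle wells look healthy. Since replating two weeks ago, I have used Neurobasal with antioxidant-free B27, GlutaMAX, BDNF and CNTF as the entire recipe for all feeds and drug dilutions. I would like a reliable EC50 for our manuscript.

Carry on with your current assay. I would question a high EC50 if the medium contained β-mercaptoethanol or a similar thiol supplement, which can shield neurons from RSL3 even with antioxidant-free B27. Not all groups find that effect, so anyone using one should check by running curves with and without it. Your feeds and dilutions contain no such supplement, so there is nothing to withdraw.

Repeat the titration in three independent differentiations, using twofold steps spanning both plateaus and retaining the liproxstatin-1 control. Subtract blanks, normalize to vehicle, and report the fitted EC50 with its spread.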